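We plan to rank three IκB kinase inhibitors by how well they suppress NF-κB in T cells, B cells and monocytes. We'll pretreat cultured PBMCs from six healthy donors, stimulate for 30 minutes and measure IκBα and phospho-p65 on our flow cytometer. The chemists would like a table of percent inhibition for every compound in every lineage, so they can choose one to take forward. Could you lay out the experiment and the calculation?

Calculate T and B cell inhibition from tubes stimulated with 50 nM PMA alone, and monocyte inhibition from tubes stimulated with 100 ng/mL ultrapure LPS.

Percent inhibition is meaningful only when there is a strong response to inhibit. One PMA tube for everything looks economical, but monocytes don't respond robustly to this treatment, so their column would rest on a small, noisy denominator. LPS activates them strongly while leaving T and B cells unactivated at 30 minutes. PMA moves essentially every T and B cell, so you need no ionomycin to get a full responding population.

1. Split each donor's cells among the three compounds and a solvent control, matching solvent concentration and pretreatment time.
2. Divide each group into vehicle, PMA and LPS tubes of 200 μL. That makes 12 tubes per donor at one inhibitor concentration.
3. Stimulate in a water bath at 37°C for 30 minutes.
4. Fix with 2 mL of BD Phosflow Lyse/Fix buffer for 10 minutes at 37°C.
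5. Give the cells 30 minutes on ice in BD Perm Buffer II, then block and stain for IκBα, phospho-p65, CD3, CD20 and HLA-DR.
6. Gate the three lineages and export median fluorescence. Within each pretreatment group, define the response as vehicle minus stimulated for IκBα, and stimulated minus vehicle for phospho-p65.
7. For each donor, lineage and marker, calculate percent inhibition as 100 × (1 − response with compound / response without compound).

Before using the compounds, run one donor's three controls beside a PMA plus ionomycin tube. Confirm the complete lymphocyte shift with PMA alone, and check gate counts for monocyte loss.

Because the monocytes get a different stimulus, a difference between their column and the others won't by itself show cell selectivity. Rank the compounds within each lineage, using PMA for the two lymphocyte columns and LPS for the monocyte column.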